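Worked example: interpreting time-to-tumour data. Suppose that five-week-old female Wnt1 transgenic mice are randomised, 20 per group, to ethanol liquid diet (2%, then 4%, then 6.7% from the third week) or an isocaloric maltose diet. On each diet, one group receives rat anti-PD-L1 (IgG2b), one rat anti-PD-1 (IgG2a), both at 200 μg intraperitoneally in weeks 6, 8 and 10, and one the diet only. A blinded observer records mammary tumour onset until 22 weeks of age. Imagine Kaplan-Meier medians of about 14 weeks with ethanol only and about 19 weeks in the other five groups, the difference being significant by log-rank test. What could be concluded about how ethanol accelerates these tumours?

I picture an emerging tumour cell in one of these mammary glands. It receives a continuous Wnt signal, meets ethanol and its metabolites whenever the mouse feeds, and is periodically inspected by T cells. If ethanol simply made it divide faster, independently of immunity, I would expect some acceleration to survive checkpoint blockade. Instead, blocking either receptor or ligand removes the five-week advance, while neither delays tumours on the control diet.

Could the injections themselves be responsible? The mouse experiences three brief restraints and three doses of foreign protein, and there is no isotype control. To explain the result, stress or nonspecific stimulation would have to delay onset by five weeks, with both rat isotypes, and only in mice drinking ethanol. Yet injected and uninjected mice on maltose have the same median, which argues against any large general effect. A brief dip in drinking after each injection would also remove very little of the total ethanol exposure. An ethanol-specific effect of rat IgG remains possible, but it is much less likely than the shared action of two antibodies on one pathway.

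I also wonder whether blockade is still operating when tumours appear. Each dose lasts days to weeks, and anti-rat antibodies may clear later doses faster, so it may well have faded. However, a palpable tumour reflects weeks of earlier growth, and a small lesion removed or restrained during treatment will register as later onset. Fading blockade would tend to weaken the rescue, and would not create it.

I would conclude that ethanol's acceleration of these tumours probably depends largely on PD-1/PD-L1 signalling, most plausibly through restraint of antitumour T cells early in tumour development. The curves do not show that ethanol raises PD-L1, identify the cells involved, or exclude a small remaining effect. Checkpoint staining in pre-tumour glands and CD8 depletion, with isotype controls, would test that more detailed mechanism.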